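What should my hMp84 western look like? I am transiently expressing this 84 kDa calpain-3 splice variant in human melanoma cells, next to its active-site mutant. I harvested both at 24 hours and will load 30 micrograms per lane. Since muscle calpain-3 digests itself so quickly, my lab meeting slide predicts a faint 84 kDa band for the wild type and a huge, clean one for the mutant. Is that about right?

Redraw it with substantial, roughly equal 84 kDa bands. Give both lanes the same fragments, including a major one near 60 kDa, at equal or somewhat lower intensity in the mutant. Mutation stops only the cutting that hMp84 does itself, and the muscle isoform is a poor guide to this variant in melanoma cells. Still expect cell loss and detachment essentially only with the wild type.

Other proteases probably make the shared fragments, but the evidence is qualitative and none has been identified. Check activity through substrate cleavage before doubting your mutant.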